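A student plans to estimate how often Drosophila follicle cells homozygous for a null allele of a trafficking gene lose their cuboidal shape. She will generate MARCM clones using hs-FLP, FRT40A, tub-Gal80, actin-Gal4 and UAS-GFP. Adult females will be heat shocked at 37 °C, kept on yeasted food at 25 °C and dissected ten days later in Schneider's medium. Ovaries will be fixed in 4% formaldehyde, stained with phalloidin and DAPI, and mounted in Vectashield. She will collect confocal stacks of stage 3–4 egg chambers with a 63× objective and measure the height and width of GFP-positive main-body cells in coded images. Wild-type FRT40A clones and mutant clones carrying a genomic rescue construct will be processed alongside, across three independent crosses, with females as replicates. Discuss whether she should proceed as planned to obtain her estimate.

The ten-day wait is what I want to compare with the pace of oogenesis. In well-fed females at 25 °C, follicle cells travel from the germarium to a finished egg in roughly a week, reaching stages 3–4 within the first few days. Clones induced in differentiating cells should therefore have cleared, leaving labelled cells descended from recombined follicle stem cells. Those stem cells typically persist for a few weeks, so clones should still be available.

Could inherited protein hide either the label or the phenotype? Even at a rough rate of one division a day, Gal80 and the wild-type trafficking protein would be diluted several hundredfold or more, before allowing for degradation. Neither is likely to persist at a meaningful level.

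I next wonder whether normal shape changes could be mistaken for defects. Main-body cells become columnar or stretch considerably later, so cuboidal is the right expectation at stages 3–4. They are still dividing and can round up, but mitosis occupies only a small fraction of a roughly ten-hour cycle, and the wild-type clones capture that background. Cells roughly five micrometres across are comfortably resolved at 63×, while fixation and mounting distortions should be shared by the controls. The rescue addresses other mutations on the FRT40A arm.

Selective loss deserves a thought, since mutant stem cells might be displaced or abnormal daughters eliminated. Stem cell loss would mainly reduce the number of clones. Elimination of daughters could lower the apparent frequency, but these early chambers allow relatively little time for it, and nothing stated suggests that this allele causes rapid death or extrusion.

I am fairly confident that none of these risks warrants altering the experiment. She should proceed as planned, and her measurements should give a fair estimate of how often mutant main-body cells present at stages 3–4 have lost their cuboidal shape.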